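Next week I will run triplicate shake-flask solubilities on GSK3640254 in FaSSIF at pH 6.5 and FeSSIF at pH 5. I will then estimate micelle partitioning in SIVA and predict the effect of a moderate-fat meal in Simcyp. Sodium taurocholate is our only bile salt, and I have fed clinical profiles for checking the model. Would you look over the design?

Each flask's reading will be the sum of drug in water and drug carried by micelles, so the fitted coefficients inherit your micelle recipe. Put oleic acid in the fasted flask and only about half as much GSK3640254 dissolves. Your standard recipes will lead to overestimated fasted exposure and an underestimated meal effect. Your fed profiles won't reveal this, since fed predictions change little with the recipe.

Taurocholate alone is fine. Make the fasted medium from 3 mM taurocholate, 0.75 mM phosphatidylcholine, 0.53 mg/mL oleic acid and 0.027 mg/mL cholesterol. Raise these to 15 mM, 3.75 mM, 6.5 mg/mL and 0.72 mg/mL for the fed medium. Keep your pH values and shake for 24 hours at 37 °C.

Estimate a single pair of neutral and ionized coefficients from both results, and check the calculated fasted solubility against your flasks. If you also run standard media, fit them separately.

Expect a better fasted prediction, though the model will still miss fed solubility's response to pH. Add both lipids to next week's run.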